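On plain agar, fly larvae stay in yeast paste laced with Erwinia bacteria. On nutrient agar, they soon crawl away. The bacteria probably need fresh nutrients to make repellents, and yeast alone won't do. The general point is that organisms can be alive and apparently provisioned, yet lack something needed for the output you want.

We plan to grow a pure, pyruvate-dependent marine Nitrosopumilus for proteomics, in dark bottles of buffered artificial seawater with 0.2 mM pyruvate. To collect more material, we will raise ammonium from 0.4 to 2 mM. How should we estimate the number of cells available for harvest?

Notice that more is being asked of the culture with only its main food increased. A secondary supply can then set the ceiling.

- Ammonium matches the yeast, being the conspicuous provision.
- Pyruvate matches the agar's nutrients, being easy to overlook.
- Cell production matches repellent production, being what may fail.

The match is loose, since pyruvate is used up removing peroxide and isn't the carbon source. Extra bicarbonate would not replace it.

In the related Nitrososphaera viennensis, cell numbers can stall while nitrite keeps rising, probably through pyruvate shortage, so nitrite overstates the harvest. Suspect the same here. Borrow its working ratio of at least one pyruvate per two ammonium, giving 1 mM, and pilot that beside 0.2 mM. Count cells in both, early and late, and use nitrite only over the range where the counts follow it.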